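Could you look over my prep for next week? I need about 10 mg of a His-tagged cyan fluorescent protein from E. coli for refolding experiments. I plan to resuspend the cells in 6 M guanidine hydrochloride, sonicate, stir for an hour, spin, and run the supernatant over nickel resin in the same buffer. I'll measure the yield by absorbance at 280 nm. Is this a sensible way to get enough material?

Sonicating and keeping the supernatant is standard, and its weakness appears when you use it to judge solubility. Bright proteins can be largely insoluble, and bench experience says sonication can disguise that. Labs differ on this, so for a solubility screen you would compare split cultures with and without sonication, rank provisionally with B-PER detergent, and verify finalists by size-exclusion chromatography.

Your buffer, however, contains 6 M guanidine, which dissolves aggregates however the cells are broken. You only need to recover protein, so sonicate and purify as planned.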